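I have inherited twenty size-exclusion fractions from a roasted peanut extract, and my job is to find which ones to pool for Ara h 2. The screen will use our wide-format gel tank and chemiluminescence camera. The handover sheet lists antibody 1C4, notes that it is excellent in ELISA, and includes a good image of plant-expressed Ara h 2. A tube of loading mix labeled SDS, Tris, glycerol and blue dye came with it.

I see no reductant on that label. I could rationalize this as protecting a disulfide-dependent epitope, but neither the fold nor the ELISA tells me what binds on a membrane. The image is no reassurance either, because 1C4 sees recombinant protein in both states and can miss the unreduced roasted-peanut form altogether. I might throw away my best fractions.

So I will reduce all twenty. My 4× mix will be 300 mM DTT, 200 mM Tris at pH 6.8, 4% SDS and 40% glycerol, with trace bromophenol blue. One part goes into three parts of sample, followed by 10 minutes at 95 °C. I will aim for 2 µg per lane, probe at 1:1,000, and keep a matching Coomassie gel to show where protein really elutes.

Nobody has established the mechanism, and the evidence is slim, so I will also run a likely peak fraction without DTT in a distant well. I will pool the fractions whose reduced lanes show the isoform pair at about 16–18 kDa, even if that extra lane is empty.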